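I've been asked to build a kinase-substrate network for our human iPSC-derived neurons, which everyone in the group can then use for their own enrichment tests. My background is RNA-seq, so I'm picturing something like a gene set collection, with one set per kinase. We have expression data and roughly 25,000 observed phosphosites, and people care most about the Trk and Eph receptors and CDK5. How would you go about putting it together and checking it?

Your picture is right, except that the set members should be phosphosites, since different kinases act on different sites in one protein. Identify each by UniProt accession, residue and position, keep its 15-residue window for remapping, and require a localisation probability of at least 0.75.

I'd build a curated layer from PhosphoSitePlus and SIGNOR, accessible through OmniPath, keeping kinases expressed above roughly 1 TPM. Add a separately labelled predicted layer from the Kinase Library, starting with sites above the 90th percentile for which that kinase ranks in the top 10 or so. Export both as versioned GMT files, test sets with at least five measured sites, and have everyone use their own experiment's quantified sites as background.

Count your phosphotyrosines early. Ordinary enrichment yields only about 1 to 2%, so Trk and Eph may need a phosphotyrosine pulldown. Pool each family, as motifs barely separate its members, and keep downstream ERK and AKT sites in separate pathway sets. CDK5 will be better covered, but overlaps with other proline-directed kinases, so favour curated sites and confirm that its activators CDK5R1 or CDK5R2 are expressed.

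Compare set overlap and coverage at a few cutoffs, separately for tyrosine and serine/threonine kinases, and group kinases with a Jaccard index (intersection over union) of about 0.5 or more. Stricter cutoffs usually separate sets, but can increase overlap if you add GPS 5.0 tyrosine predictions.

To check the network, use 5 to 15 minutes of BDNF or NT-3, 15 to 30 minutes of clustered ephrin, and CDK5 knockdown. The expected kinase should rank near the top and beat random sets of equal size.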